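A brain imager would naturally assume that low average head motion means a clean scan. But if the average is taken after corrupted frames are deleted, it omits the worst movements, and results can still depend on how many frames each person lost. A check made on the survivors may say little about the casualties.

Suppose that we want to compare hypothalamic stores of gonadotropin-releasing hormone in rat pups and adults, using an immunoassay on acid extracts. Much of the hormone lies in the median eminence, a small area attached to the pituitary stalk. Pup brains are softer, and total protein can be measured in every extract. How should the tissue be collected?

Here the discarded frames correspond to tissue left on the stalk, and reassuring average motion to a normal protein yield. If the median eminence tears away more often in pups, their stores will be underestimated and the developmental rise exaggerated. Unlike deleted frames, torn tissue leaves no automatic record, so someone must look.

Crab pericardial organs show the possible scale: losing their hormone-rich bars can mimic about 95% depletion of ecdysis-triggering hormone while evenly distributed peptides barely change. Only a control located with the target can certify its recovery. Cut the stalk under magnification, score the median eminence before extraction, exclude incomplete samples and report exclusions by age. Measure the possible artifact by comparing intact and deliberately trimmed adult samples.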